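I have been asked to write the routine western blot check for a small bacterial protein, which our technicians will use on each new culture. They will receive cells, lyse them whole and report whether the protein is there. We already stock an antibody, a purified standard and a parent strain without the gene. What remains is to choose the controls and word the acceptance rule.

My instinct is to write that sample and standard must run level. But those wells differ in everything else they contain, and lysate can hold a small protein back. That rule might fail good cultures every time. The standard has to experience lysate as well.

So from day one, technicians will combine standard with parent lysate, then add sample buffer. I want comparable band strength, identical growth conditions and equal cells per lysate lane. They will load four neighbours: standard, standard in parent, test culture and parent.

My rule will read: "Accept when the test band is level with the standard in parent lysate and the parent alone lacks it. Both bands may lie somewhat above the pure standard."

How far above? Support for this effect is narrow, and our protein may not shift at all. Repeating those lanes will establish our allowance. Unclear cultures can be rerun with standard added, looking for one heavier band rather than a doublet.

I must also check that our stock is mature and untagged, because a tag's offset would survive the mixing.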